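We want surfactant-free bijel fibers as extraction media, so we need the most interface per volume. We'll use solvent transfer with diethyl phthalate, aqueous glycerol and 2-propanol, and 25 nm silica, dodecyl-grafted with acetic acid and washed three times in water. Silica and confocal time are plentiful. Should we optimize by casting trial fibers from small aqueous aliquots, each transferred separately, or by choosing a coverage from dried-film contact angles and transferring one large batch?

Best answer: Trial casting consumes material, but you have plenty. The real issue is whether a stand-in measurement sees everything that the preparation passes along. Particles can retain a charge state from earlier processing, and a screen that is nearly blind to it will approve good and poor stocks alike.

Your washed silica will be near pH 3. Its contact angle will look much like that of silica from pH 8, yet at 13% coverage its domains will be about ten times larger. You would give up most of your interfacial area without knowing it. Why the more ionized particles give finer networks is an open question, so don't assume that still more charge is better.

Cast the trial fibers, and make aqueous pH one of the things you vary. Use 0.1 M NaOH to bring each aliquot to a measured pH of 7 or 8 before its two exchanges into 2-propanol. Begin with 13% coverage at pH 8 and 17% at pH 7, using 16 wt% particles in the precursor. Choose by pore size across the whole fiber, then set the large batch to that same pH while it is still in water.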